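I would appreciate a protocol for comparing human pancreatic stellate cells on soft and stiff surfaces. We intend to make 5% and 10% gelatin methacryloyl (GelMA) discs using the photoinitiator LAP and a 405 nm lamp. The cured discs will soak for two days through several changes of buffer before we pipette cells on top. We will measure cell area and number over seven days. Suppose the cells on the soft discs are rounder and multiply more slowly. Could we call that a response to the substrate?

Differences in area and number develop as cells land on a surface, attach and pull against it. Soft surfaces generally support less traction and spreading, often with slower division.

There is another route to round, nondividing cells when human or mouse pancreatic stellate cells are mixed into GelMA before curing. LAP and 405 nm light together arrest and kill them, which is why they are given the antioxidant N-acetylcysteine before embedding. Your cells arrive after curing and thorough washing. By then the short-lived radicals are gone, and leftover LAP and its soluble products have been rinsed away. Whichever of these does the harm during embedding, your cells are spared it, so leave out the pretreatment.

1. Cast both sets of discs at equal diameter and thickness, thick enough that the cells do not sense the support beneath.
2. Cure them and complete your two days of sterile buffer changes.
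3. Measure the stiffness of spare, fully swollen discs, so that you can report the actual values.
4. Equilibrate the culture discs in warm complete medium.
5. Seed both sets from one suspension, sparsely enough to outline individual cells. Let the cells attach before topping up the wells.
6. Count cells on day 1 as an attachment baseline, and feed both sets on the same schedule.
7. Record area, circularity and number on days 3 and 7, dividing each count by its day 1 value.
8. Average within each disc, and repeat with independent cell preparations.

Describe the conditions by both GelMA concentration and stiffness, since the amount of gelatin also changes the density of attachment sites. If the 5% discs give rounder cells and a smaller rise in number, report that as a response to the substrate.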